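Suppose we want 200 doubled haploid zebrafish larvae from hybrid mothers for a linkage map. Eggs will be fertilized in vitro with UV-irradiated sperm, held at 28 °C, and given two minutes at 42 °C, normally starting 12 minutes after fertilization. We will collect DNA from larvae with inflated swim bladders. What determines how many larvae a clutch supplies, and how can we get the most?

A usable larva must pass two filters, so:

Larvae per egg = (embryos selected as normal at one day / eggs treated) × (larvae with swim bladders / embryos selected).

Treating the second factor as constant would be a mistake, because it depends on when heating starts. Expect about 0.6 at 18 minutes and 0.4 at 12 or 24. The likely reason is the stage heated, near the end of pronuclear fusion.

It follows that 18 minutes wins overall if its first factor exceeds roughly 0.4/0.6, or two-thirds, of that at 12 minutes. To measure the whole product, divide several synchronized clutches equally among shocks at 12, 16, 18, 20, 22 and 24 minutes. Count eggs beforehand and larvae with swim bladders afterward, and verify diploidy with chromosome spreads.

Is 18 minutes certain to supply more larvae? No. Fewer embryos could reach selection, and a gain per egg has yet to be shown. Make the mapping panel at 18 minutes, or a neighboring time, if it wins per egg. Otherwise stay at 12.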